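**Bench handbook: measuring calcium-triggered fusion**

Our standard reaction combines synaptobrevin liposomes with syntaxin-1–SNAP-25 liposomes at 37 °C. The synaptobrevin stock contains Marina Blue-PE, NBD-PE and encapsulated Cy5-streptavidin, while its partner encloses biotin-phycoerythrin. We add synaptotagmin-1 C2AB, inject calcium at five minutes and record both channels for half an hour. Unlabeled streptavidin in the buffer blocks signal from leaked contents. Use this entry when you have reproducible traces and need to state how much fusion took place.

The lipid dyes and Cy5-streptavidin always sit with synaptobrevin here. With C2AB, that placement can give much larger signals than its reverse.

1. Prepare a second pair with all probes exchanged, because replicates and leakage controls cannot expose this dependence.
2. Match lipid concentration, protein incorporation, size and probe spectra, since batch differences can imitate it.
3. Run both pairs together across independent preparations to establish normal scatter.
4. Report each separately. If they differ beyond that scatter, quote neither, nor their mean, as fusion extent, because neither is necessarily right.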